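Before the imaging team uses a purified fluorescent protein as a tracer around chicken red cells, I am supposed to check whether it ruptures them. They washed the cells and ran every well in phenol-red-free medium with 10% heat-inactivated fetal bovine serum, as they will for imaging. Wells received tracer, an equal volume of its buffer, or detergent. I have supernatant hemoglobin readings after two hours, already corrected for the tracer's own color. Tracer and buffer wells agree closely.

My first question is whether the buffer wells make a fair zero. They can fail when washed cells sit in a protein-free solution. Some cells then lyse unprovoked, and a test protein can reduce that background enough to conceal its own weak activity. That situation calls for a matched inert protein, such as albumin, as the baseline.

Here, though, every well contains 10% serum. Control cells and tracer-treated cells already have plenty of albumin around them, so the tracer brings no meaningful protection that the controls lack. The ordinary vehicle comparison is sound, and I have no reason to order another plate.

I'll average the replicate absorbances and work out percent hemolysis as 100 × (A_tracer − A_buffer) / (A_detergent − A_buffer), giving the replicate spread beside it. Because tracer and buffer agree, my reply will be that no added hemolysis was detected at this concentration over two hours. I'll name the medium in that statement, since the finding applies to the serum-containing conditions the team will actually use.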